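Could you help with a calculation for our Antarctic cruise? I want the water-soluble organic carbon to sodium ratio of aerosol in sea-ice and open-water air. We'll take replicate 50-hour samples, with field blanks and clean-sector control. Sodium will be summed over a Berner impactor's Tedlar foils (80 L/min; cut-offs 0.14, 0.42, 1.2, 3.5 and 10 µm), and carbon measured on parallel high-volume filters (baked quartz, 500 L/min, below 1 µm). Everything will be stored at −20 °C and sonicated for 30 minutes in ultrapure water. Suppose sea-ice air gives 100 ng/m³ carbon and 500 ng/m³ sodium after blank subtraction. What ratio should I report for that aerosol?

Let's write down what sits above and below the line. The carbon, 100 ng/m³, comes from particles smaller than 1 µm. The sodium, 500 ng/m³, is summed over particles up to 10 µm. Dividing gives 0.20, and the different flow rates drop out because both values are per cubic metre. The different size ranges do not.

How much does that matter? Most sea-salt mass lies above 1 µm, so most of our sodium probably belongs to particles whose carbon we never collected. If roughly 10–30% of the sodium is submicron, the matching denominator is 50–150 ng/m³ and the ratio is about 0.7–2, some three to ten times higher. Nor can we call 0.20 the ratio below 10 µm, because the coarse carbon is missing.

We might hope this cancels when we compare sea-ice air with open-water air, but that requires the same fine fraction of sodium in both. Coarse salt depends strongly on wind and nearby open water, and it falls out faster during transport over ice. We could therefore see an apparent organic enrichment with no change in the fine particles at all.

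We also have quartz on one side and Tedlar on the other. Quartz adsorbs organic vapours during sampling, which field blanks only partly capture. That could raise the carbon somewhat, but probably by much less than the severalfold size effect.

So we can't report a ratio for that aerosol from these two numbers. We should extract the foils separately, sum sodium only from the stages covering particles below 1.2 µm, and divide 100 ng/m³ by that. If those stages gave 100 ng/m³, for example, we would report 1.0 by mass. We should state the remaining mismatch between 1 and 1.2 µm, which biases the ratio low, or remove it by measuring sodium in the same quartz extract, provided the filter's sodium blank is low enough.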